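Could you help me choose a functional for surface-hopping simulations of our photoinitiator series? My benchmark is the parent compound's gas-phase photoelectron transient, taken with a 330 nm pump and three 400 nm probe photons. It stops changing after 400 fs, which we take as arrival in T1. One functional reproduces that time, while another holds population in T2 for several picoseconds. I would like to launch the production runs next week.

Validate the benchmark first, because it may omit a slow T2 step and favor the wrong functional.

1. For every state, remove the excited electron from its dominant configuration. This identifies the cation state that ionization favors. Watch especially for triplets without low-lying singlet partners.
2. At each excited geometry, subtract the gap to that cation from 9.3 eV. With little or nothing left, the state could be populated yet undetected.
3. Because this estimate is not proof, test flagged states by extreme-ultraviolet probing or transient absorption before ranking functionals. Solution measurements can expose a step but cannot supply its gas-phase lifetime.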